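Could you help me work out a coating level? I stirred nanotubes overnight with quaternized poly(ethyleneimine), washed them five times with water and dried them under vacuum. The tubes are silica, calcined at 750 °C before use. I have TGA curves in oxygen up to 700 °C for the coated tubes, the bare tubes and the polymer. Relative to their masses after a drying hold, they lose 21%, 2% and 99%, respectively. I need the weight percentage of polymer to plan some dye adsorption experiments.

Curves like yours arise from three processes. Adsorbed water leaves first, the polymer then decomposes and burns, and the support loses a little more water as its surface hydroxyl groups condense. A blank correction works provided that the support loses about the same fraction with or without its coating.

That condition can fail for oxidized carbon nanotubes, which appear to burn together with a polyamine coating at temperatures they withstand when bare. Their carbon is then counted as polymer, and nitrogen analysis is needed. Your tubes are calcined silica, which cannot burn, so the ordinary TGA calculation is appropriate.

1. Confirm that the washing removed free polymer, for example by comparing the organic carbon in the last wash with a water blank. TGA counts bound and unbound material alike.
2. Check that all three runs used the same drying hold, heating rate and gas flow, and that an empty-pan baseline was subtracted.
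3. Keep the mass at the end of the drying hold as 100% for each sample.
4. Make sure that the coated sample's curve has levelled off by 700 °C and that its residue is white. If it is grey or black, extend the final hold to burn off the char, and treat the controls likewise.
5. Calculate polymer wt% = 100 × (L_coated − L_bare)/(L_polymer − L_bare), where each L is the percentage of dry mass lost over the same interval.
6. Insert your values to get 100 × (21 − 2)/(99 − 2), or about 19.6%.
7. Run two more portions of the coated tubes, and report the mean and spread.

For your adsorption experiments, plan on about 20 mg of polymer and 80 mg of silica in each 100 mg of dry powder. You do not need a different technique to establish the loading.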